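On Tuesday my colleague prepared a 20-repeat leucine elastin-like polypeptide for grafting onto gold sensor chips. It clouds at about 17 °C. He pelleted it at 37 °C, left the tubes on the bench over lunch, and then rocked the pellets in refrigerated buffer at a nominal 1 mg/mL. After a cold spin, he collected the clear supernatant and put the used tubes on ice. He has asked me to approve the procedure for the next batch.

Keep those tubes, because their pellets may contain much of the product. Although longer versions dissolve on chilling, this short, hydrophobic chain can stay aggregated well under 17 °C, especially beyond about 0.4 mg/mL. Lunch on the bench also prolonged its time above the transition. Next time, warm briefly, spin promptly and ice the pellet immediately. Resuspend cold, ideally below 0.4 mg/mL, and bath sonicate on ice for an initial 30 minutes before the cold spin. Reports from other labs are mixed, so check Tuesday's pellet against its supernatant on a gel.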